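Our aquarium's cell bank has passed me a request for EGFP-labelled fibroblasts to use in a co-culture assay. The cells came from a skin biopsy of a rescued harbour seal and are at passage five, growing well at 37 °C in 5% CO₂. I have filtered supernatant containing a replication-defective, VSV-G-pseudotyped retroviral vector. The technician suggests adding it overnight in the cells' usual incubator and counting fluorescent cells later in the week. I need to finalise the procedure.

The fraction of cells a mammalian retroviral vector labels depends partly on the temperature during infection. That matters for reptile cells kept near 26 °C, where delivery is poor and a temporary move to 37 °C can help. These seal cells already grow at 37 °C, so their incubator suits the vector too. The technician's plan is right, and I have no reason to compare temperatures.

Working at biosafety level 2, I will let a six-well plate reach about 40% confluence. Each test well gets 2 mL of a one-to-one mixture of supernatant and complete medium, containing 4–8 µg/mL polybrene. I will keep an untreated well for background fluorescence and a polybrene-only well for toxicity. The plate goes back on its normal shelf for 16 hours, and then I will feed it with 2 mL of fresh medium.

I will score EGFP at about three days and check a few days later that the labelled cells are dividing and still resemble their parents. Then I can expand them for the co-culture.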